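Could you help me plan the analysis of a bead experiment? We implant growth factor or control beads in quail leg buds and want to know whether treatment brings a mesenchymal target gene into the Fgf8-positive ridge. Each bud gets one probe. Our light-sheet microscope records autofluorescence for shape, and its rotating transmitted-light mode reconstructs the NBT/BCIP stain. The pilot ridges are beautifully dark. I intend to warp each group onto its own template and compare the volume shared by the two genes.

Change how you detect Fgf8 before collecting more buds. Your microscope relies on autofluorescence for anatomy, and dark precipitate removes it at the ridge, where you need landmarks. It sounds logical that landmarks set beneath an invisible ridge would drive its signal outward. Expect it instead to enter the mesenchyme and overlap your target. If treatment alters ridge staining, that error could even mimic a treatment effect.

1. Detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide. Keep glutaraldehyde out of these buds to limit background.
2. For the broad target, scan several development times and choose one that shows the pattern while leaving autofluorescence intact.
3. Make each template from an unstained bud of matching stage and treatment, fixed in 4% paraformaldehyde with 0.2% glutaraldehyde to brighten its anatomy.
4. Mark the ridge, the junction with the flank and proportional positions along the axes. Fit a thin-plate spline to the anatomy, inspect the match to the template, and pass the signal through that same warp.
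5. Combine about four or more buds per probe and group, voxel by voxel. The median gives a cautious domain, while the mean shows more extent but favours dark buds. Neither cancels a displacement common to them all.
6. In each group, map markers known to stay on opposite sides of the ridge boundary. The depth of their overlap estimates your error, and comparable target overlap is unresolved. This check matters because the case for fluorescence is only qualitative, and your instrument may behave differently.
7. Answer the question of entry into the ridge with double-labelled sections. Even good warps cannot reliably allocate signal between thin adjoining layers.

Keep the pilot scans for broad domains only. Also avoid comparing stain intensity between treated and control buds. The colour reaction compresses high expression, so use it only for gradients within a bud.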